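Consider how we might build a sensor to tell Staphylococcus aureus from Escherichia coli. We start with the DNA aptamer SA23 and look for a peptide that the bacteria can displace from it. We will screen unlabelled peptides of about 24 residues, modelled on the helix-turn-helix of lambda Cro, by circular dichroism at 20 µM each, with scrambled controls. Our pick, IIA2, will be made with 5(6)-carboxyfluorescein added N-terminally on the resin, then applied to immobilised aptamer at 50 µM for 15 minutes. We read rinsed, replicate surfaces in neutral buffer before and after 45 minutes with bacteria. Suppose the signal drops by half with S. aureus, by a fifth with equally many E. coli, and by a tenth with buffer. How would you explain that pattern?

Let's start with the buffer, which tells us that rinsing, spontaneous dissociation and bleaching together cost a tenth of the signal. Relative to the 90% remaining, E. coli removes about 11% and S. aureus about 44%, so we have a roughly fourfold preference to explain.

We selected the peptide without its label, so could a bulky, negatively charged fluorescein stop it binding DNA? It could weaken binding, but it sits at one end of 24 residues, and we load at a generous 50 µM. For the label to undermine our reading, most of the signal would have to come from peptide stuck to the support. That fits poorly with a signal that survives buffer yet responds preferentially to the aptamer's target. A modest loss of affinity could even help displacement.

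Fluorescein also dims in acid, and bacteria can acidify their surroundings. However, we read rinsed surfaces in neutral buffer, which reverses that effect and removes most cells that could obscure the light.

Next we ask what else the cells bring. S. aureus secretes a nuclease, and cutting the aptamer would also release label. This could matter if we applied whole culture, but the enzyme is largely in the medium and needs calcium, so washed cells in buffer without added calcium should contribute little in 45 minutes. We can check by applying cell-free filtrate from the same suspension, which would also reveal secreted proteases.

Our likeliest explanation is therefore competitive displacement: S. aureus binds SA23 and releases labelled IIA2, which we rinse away. The small extra loss with E. coli probably reflects weak cross-reactivity or cationic peptide transferring to negatively charged cells, and the buffer loss is our baseline. The sensor distinguishes the two species at this cell density, and an inactive filtrate would firm up the mechanism.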